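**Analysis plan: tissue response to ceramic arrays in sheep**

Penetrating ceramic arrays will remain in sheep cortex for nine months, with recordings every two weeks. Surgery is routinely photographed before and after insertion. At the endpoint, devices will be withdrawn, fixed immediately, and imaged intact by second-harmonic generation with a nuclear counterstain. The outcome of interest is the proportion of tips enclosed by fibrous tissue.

**Rationale.** Withdrawal can drag native pia onto tips that lay in cortex. Since pia is collagenous, total collagen coverage could overstate fibrosis across most of a device.

**Tissue origin.** We will outline vessels in the tip-facing projection, mirror the outlines, and register them to the pre-insertion photograph using the array's photographed position. Coinciding paths will identify pia, without ruling out accompanying scar. This approach is not established in sheep, so deliberately offset and rotated overlays must fit worse.

**Tip position.** Within matched regions, large spikes will support penetration followed by displacement of pia at withdrawal. Final sessions will be checked because meningeal growth can raise an array. Electrodes with poor signals will have their position left undetermined.

**Scoring.** Side views showing densely nucleated collagen spreading from base to shanks without distinct vessels will be labelled probably fibrotic. Matched tissue will be labelled pial and omitted from the outcome. The remainder will be unresolved, with results calculated both ways. Devices lacking visible vessels will be described as carrying collagen-rich tissue of unknown origin and in vivo position.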